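A test proven on one variant can overlook another entirely. An antibody to the fly protein Vasa finds germ cells in Drosophila melanogaster, but fails to bind the Drosophila simulans protein. In hybrids, cells showing only the latter are scored as lost.

An antibody to the enzyme PTEN can likewise detect peroxide-oxidised protein yet largely miss protein oxidised by S-nitrosocysteine, probably because the recognition site becomes hidden. A successful peroxide control therefore gives false confidence in a low reading.

Exercise.

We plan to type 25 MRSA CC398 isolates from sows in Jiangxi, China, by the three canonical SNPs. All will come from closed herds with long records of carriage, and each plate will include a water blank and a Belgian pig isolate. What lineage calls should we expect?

Solution. The control and samples come from different populations, and recognition carries over only if they share the tested feature. The Belgian isolate, like melanogaster Vasa, represents the form the test was made for. Any unrelated pig lineage will be called "human", falsely implying spread from people.

Analogy cannot tell us whether one exists, but China does have a separate animal-adapted clade containing pig MRSA. Expect mostly "human" calls, provisionally, since few farm MRSA have been examined and the classic lineage also occurs there. Interpret those calls as "not classic livestock". Then build a core-genome tree containing regional animal genomes and international references, and support regional membership with an incomplete immune evasion cluster and tet(L) rather than tet(M).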